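A tiny drop of tracer, injected into a young mouse's descending nerve tracts, marks cortical neurons that project to lower brain regions. It misses the earliest-born group, so assigning every unmarked neuron to the other class can reverse the apparent birth order.

Cultured cells given three premixed plasmids pose a similar problem. For unknown reasons, many express one without expressing all, so a single marker overcounts complete cells. Both procedures sort cells as though a tool had reached every target.

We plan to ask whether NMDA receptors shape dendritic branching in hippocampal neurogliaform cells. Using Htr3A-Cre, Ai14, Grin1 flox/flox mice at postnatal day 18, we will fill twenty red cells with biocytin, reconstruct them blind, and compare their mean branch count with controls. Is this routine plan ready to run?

Again, a label is vouching for something unmeasured, and any cells left untouched will dilute the difference. Red fluorescence is our single marker, and receptor loss is our assumed complete coverage. We could wrongly dismiss a role in branching.

The plan needs changing. With Htr3A-Cre, only about a quarter of red cells lose all synaptic NMDA current, and half keep NMDA/AMPA ratios above 1, at this age as in younger pups. Nobody knows why, and Nkx2.1-Cre gives nearly complete loss with the same allele. So calibrate your driver, measure the ratio during every fill, and divide cells at the lowest value in matched controls. Reconstruct the escapers too, as controls from the same slices.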